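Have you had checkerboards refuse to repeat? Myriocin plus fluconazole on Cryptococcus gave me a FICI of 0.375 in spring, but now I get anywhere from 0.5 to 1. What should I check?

Checkerboards often do this, and ordinary dilution error is the likeliest explanation. A one-well shift in each single-drug MIC can turn 0.375 into 0.75, so compare the raw MICs from spring with today's first.

If myriocin alone has weakened, suspect the stock. It dissolves poorly and can come out of solution on storage. Make a fresh stock in methanol or DMSO, warm it until clear, freeze single-use aliquots and test old against new with solvent matched across wells.

If fluconazole or both drugs have moved, look at the incubator and culture. CO2 increases cryptococcal susceptibility to both, and temperature matters too, so check whether the spring plates lived somewhere else. Restreak from the freezer, count the inoculum and match the medium.

Then run triplicate boards on three days, with single-drug rows on every plate and water in any unused edge wells. Read OD at 72 hours, using the same 50% cutoff throughout and the same rule for choosing the FICI well. Dilute myriocin in solvent before adding it to medium to limit losses.

If the values still straddle 0.5, report the median and range as borderline, and use finer dilutions with a Bliss or Loewe surface analysis. A time-kill experiment is the better fallback if you want to know whether myriocin makes fluconazole fungicidal.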